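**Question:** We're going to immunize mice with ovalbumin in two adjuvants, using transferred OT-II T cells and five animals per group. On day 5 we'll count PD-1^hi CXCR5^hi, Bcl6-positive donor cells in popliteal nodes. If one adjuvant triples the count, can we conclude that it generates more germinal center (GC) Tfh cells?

**Best answer:** That conclusion rests on a marker combination being exclusive at a stage where you haven't tested it. Whatever else meets the criteria will be added to your favourite population, along with its behaviour. Fly geneticists face this with a tool meant for nerve cord serotonin neurons: it also reaches a few brain cells, so a feeding effect can't be assigned to the cord alone.

The possible bystanders for you are newly primed helpers. In influenza-draining nodes, these can occupy the high gate before any GCs exist, carrying Bcl6 at the level of intermediate PD-1+ CXCR5+ cells. The same gate is far brighter for Bcl6 once GCs mature. An adjuvant that merely boosts early expansion could thus appear to boost GC-Tfh differentiation. For your system this is only a suspicion, since labs report mixed results and protein immunization may follow another schedule.

As planned, you could claim more PD-1^hi CXCR5^hi cells. To go further, add harvests, say at days 8 and 14, and establish at each, including day 5, whether there are GC B cells and GL7+ IgD-negative areas. Keep your gates constant and replace percent Bcl6-positive with mean fluorescence intensity, using naive and intermediate cells as references. Reserve the name GC-Tfh for samples with GCs in which high-gate Bcl6 stands clearly above intermediate.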